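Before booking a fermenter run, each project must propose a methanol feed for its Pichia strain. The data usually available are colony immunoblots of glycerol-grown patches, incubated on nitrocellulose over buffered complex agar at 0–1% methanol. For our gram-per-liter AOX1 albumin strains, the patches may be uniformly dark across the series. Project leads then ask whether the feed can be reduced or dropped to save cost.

1. Do not cut the feed on this evidence. Strong secretors can stain maximally without methanol, probably because a small uninduced output accumulates and saturates detection. That mechanism remains unconfirmed.
2. Check background with an empty-vector strain, because methanol-free patches may contain real albumin.
3. Grow liquid cultures at matched density with and without methanol, including the proposed lower doses. Compare serial supernatant dilutions by Western blot, since dilution exposes differences that saturation hides.
4. Base the feed proposal on those measurements, because patch darkness does not establish liquid yield.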